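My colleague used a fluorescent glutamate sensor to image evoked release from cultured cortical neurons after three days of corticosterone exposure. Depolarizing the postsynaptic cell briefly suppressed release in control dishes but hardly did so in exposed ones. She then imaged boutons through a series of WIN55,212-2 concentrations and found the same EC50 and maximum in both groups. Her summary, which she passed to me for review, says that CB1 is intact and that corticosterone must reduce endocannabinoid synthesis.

The summary goes beyond the data. Whether release is imaged or recorded electrically, WIN's whole curve can survive a serious loss of CB1 function, probably because such an efficacious agonist needs few receptors. She should image sister dishes with the endogenous agonist 2-AG (0.1–10 µM), which bypasses synthesis, and the partial agonist THC (0.01–1 µM), stimulating at 0.1 Hz. Weaker responses to both would indicate impaired CB1 signaling, while normal ones would favor a supply problem. Reports of this masking are mixed, so she should check it with WIN run alongside.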